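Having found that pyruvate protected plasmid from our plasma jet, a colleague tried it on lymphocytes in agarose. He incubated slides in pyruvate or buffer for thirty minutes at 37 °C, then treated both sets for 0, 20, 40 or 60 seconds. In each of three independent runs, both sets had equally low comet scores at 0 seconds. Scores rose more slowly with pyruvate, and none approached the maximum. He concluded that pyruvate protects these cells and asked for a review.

His conclusion stands. Such comparisons mislead when a scavenger itself damages cellular DNA. Carboxy-PTIO, for instance, can protect plasmid yet give around 60% comet damage in lymphocytes regardless of plasma. Findings differ across cells and assays, so always check your own unexposed, scavenger-treated cells. Here the zero-second pyruvate slides had the full incubation and matched buffer, which excludes that problem. He can calculate protection as usual, taking one minus the ratio of the rise with pyruvate to the rise with buffer, and report it.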